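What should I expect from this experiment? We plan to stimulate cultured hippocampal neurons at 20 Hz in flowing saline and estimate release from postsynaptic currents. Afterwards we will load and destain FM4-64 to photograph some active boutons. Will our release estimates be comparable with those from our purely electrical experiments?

Dye and release rates together bring to mind labels that give false testimony about their source, as when stray antibody lands on a particle holding a non-secreting cell and makes it look productive. Similarly, FM4-64 can stay through fusion and retrieval, making release look slow.

That error requires the rate to come from the label. Yours comes from currents recorded before any dye arrives. Expect the same responses as usual, typically depressing during the train, and proceed as planned.

Only rates taken from destaining depend on dye escaping before retrieval. Reports on that vary, so such experiments call for Advasep-7 throughout the train and a check that faster-leaving FM2-10 fades no sooner. Your recordings need neither.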